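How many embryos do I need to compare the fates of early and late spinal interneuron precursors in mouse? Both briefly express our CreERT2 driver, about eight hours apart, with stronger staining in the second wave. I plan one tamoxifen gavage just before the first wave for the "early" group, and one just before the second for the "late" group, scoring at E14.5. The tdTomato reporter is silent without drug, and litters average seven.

Best answer: Background recombination would be most people's concern, but your silent reporter disposes of that.

Before counting embryos, look at how the groups are defined. You're naming cells after the time of a stimulus that may span both waves, and the waves differ in their capacity to respond. A dwindling stimulus can achieve more in sensitive cells than a fresh one does in insensitive cells.

Gavaged tamoxifen can work for a day or longer, so I suspect your "early" group will be rich in second-wave neurons. You'd credit early precursors with late fates, and replication would only make the error look convincing.

Labelling probably depends on each cohort's Cre supply as well as on the clock. With T-CreERT2 in the streak, early dosing marks the later, higher-expressing mesoderm about three times as completely, and dosing a day before expression just makes label sparse. Your ratio needs a pilot. Stain both stages together for the oestrogen receptor domain, image identically and compare nuclear intensity. Then use two-hour matings and delay the gavage in roughly four-hour steps across both waves. Within each embryo, score the labelled fraction of every neuron class; those from early precursors should drop out first. Calculate your numbers from the variation in that pilot, counting litters per dosing time.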